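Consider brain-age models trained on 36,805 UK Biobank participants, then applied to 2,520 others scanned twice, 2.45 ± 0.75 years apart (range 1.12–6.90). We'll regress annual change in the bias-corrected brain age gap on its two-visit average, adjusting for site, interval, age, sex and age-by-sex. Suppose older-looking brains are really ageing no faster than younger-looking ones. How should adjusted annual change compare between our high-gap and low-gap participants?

My first thought is regression to the mean, because the same two noisy scans supply both predictor and outcome. But the covariance between their difference and their average is half the difference between the two visits' variances. With similar noise at each visit, the error contributions cancel, avoiding the negative slope that using baseline gap would create.

Averaging does put some real change into the predictor, so I should size that up. With rough standard deviations of three years for the gap and 0.2 years per year for true ageing rate, the induced slope is about 0.005 per year. That is only 0.03 years of annual change between people six gap-years apart. A noisier second visit could add to it, but I see no reason to expect much imbalance under the same protocol.

Dividing by interval also magnifies noise for people rescanned early. With a minimum of 1.12 years, that costs some precision without favouring either sign.

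I therefore expect adjusted annual change to be essentially the same in high-gap and low-gap participants, with a slope near zero. High-gap brains should stay older-looking by about the same margin, and the analysis is reasonable as planned.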